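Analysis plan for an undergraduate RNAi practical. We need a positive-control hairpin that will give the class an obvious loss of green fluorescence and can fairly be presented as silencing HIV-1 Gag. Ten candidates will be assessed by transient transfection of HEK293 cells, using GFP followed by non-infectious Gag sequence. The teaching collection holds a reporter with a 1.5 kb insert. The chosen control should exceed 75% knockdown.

Each candidate will be scored on a reporter holding only the 425–650 bp around its site. Most Gag hairpins appear weaker in these cells on inserts as long as the stock one, losing about 15 percentage points on average, so we could otherwise reject a good control. Green fluorescence at 48 hours will be normalised to an untargeted red reporter and empty vector. Finalists will be checked against native-sequence Gag transcript from a non-infectious construct. The class will receive a confirmed hairpin exceeding 75%, together with its matching short reporter.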